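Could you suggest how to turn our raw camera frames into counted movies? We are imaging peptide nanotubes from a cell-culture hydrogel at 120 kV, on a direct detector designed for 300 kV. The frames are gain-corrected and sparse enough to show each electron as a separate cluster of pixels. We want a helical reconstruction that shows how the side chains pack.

Each cluster is charge left by an electron crossing the sensor. At 120 kV, some electrons probably scatter back, leaving faint tails that drag the usual intensity-weighted centroid away from the entry point. The brightest pixel therefore locates large clusters better, and keeping their shapes works better still.

Threshold the frames and group connected pixels. When a cluster covers N pixels and N is five or more, add 1/N to each. Place smaller clusters at their sub-pixel centroids. Cameras may differ, so check the cutoff and ranking by reconstructing each size separately at equal counts.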